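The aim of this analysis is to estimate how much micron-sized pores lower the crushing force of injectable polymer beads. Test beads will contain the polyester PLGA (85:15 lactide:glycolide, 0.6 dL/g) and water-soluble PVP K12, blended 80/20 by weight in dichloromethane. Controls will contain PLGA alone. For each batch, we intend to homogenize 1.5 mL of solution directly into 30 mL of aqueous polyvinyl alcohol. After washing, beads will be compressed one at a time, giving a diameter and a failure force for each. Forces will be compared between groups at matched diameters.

A quick comparison could conclude that micron-sized pores cost little strength when the test beads never had such pores. The planned volumes give an oil-to-water ratio of 5% v/v, the oil being the polymer solution. In single emulsions of 80/20 PLGA/PVP in dichloromethane, pores are small or absent from 3% upward. They are micron-scale at 2–2.5% and submicron at 1%. The ratio must therefore change before any forces are collected.

1. Dissolve each formulation at 200 g/L total polymer.
2. Inject 0.6 mL into 30 mL of 0.5% w/v polyvinyl alcohol, giving 2%. This step matters most. Treat the controls identically, and obtain more beads by making more batches.
3. Homogenize for one minute at one fixed speed between 10,000 and 13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
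5. Measure pore widths by scanning electron microscopy. Include fractured beads, since a skin can hide pores.
6. If pores are too fine, make batches at 1%, 2%, 2.5% and 3% from one stock, at one speed and in matching vessels. Repeat and adopt a peak in the middle, or extend the series toward whichever end has the widest pores. If all look alike, stay within that range and raise the PVP fraction.
7. Compress the beads and compare groups at matched diameters, treating separately made batches as the replicates.

Do not substitute alkali etching for the change in volume. Beads of this blend made near 3% stay comparatively dense after etching, and the treatment would add a second difference between the groups.

The final estimate will use test batches with confirmed micron-scale pores, and their measured pore width will be reported beside the change in crushing force.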